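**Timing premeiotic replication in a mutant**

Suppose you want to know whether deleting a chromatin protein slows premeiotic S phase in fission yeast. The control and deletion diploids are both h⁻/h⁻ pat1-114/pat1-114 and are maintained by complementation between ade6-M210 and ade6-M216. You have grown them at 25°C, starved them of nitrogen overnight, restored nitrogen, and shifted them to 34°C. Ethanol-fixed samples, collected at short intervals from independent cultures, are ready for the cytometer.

The usual approach is to read movement from 2C to 4C as replication, and its weakness is the assumption that every cell received the signal to enter meiosis. That assumption fails when starvation alone is used to induce diploids from standard h⁺ and h⁻ parents. Some cells express only one mating type and others mate, probably through continued mat1 switching, which distorts the peaks. Such experiments call for mat1-P H1Δ17 and mat1-M H1Δ17 parents, with selection for a different resistance marker linked to each allele.

In this example, the trigger is heat inactivation of Pat1, which bypasses mating-type control. Entry does not depend on a cell expressing both types, and an h⁻/h⁻ culture offers no mating partners. The ordinary analysis therefore applies.

1. Rehydrate the samples in sodium citrate, digest with RNase A, stain the DNA, and sonicate briefly.
2. Acquire all samples at the same settings, excluding debris and clumps.
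3. Inspect the sample taken at the shift. Both strains should be mainly in G1, at 2C, because unequal arrest would complicate the timing comparison.
4. Stack the histograms in time order, and estimate the 2C, intermediate and 4C fractions.
5. For each culture, find when the 4C fraction has risen halfway from its starting value to its plateau. Compare these times across independent cultures, and report the plateaus too.
6. Count nuclei in DAPI-stained samples to confirm that the control goes on through both meiotic divisions.

Late departure from 2C suggests delayed entry into S phase, whereas timely departure followed by a long stay between the peaks suggests slow progression. State the conclusion as applying to Pat1-induced meiosis. This system can miss requirements of natural entry, including the separate contribution of Mei3 to starting S phase, but it suits the timing question posed here.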